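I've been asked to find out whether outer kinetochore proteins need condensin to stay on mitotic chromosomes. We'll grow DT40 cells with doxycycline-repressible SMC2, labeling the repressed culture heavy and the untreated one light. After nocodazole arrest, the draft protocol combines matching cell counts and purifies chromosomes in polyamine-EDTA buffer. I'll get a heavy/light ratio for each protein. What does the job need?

The mixing step needs my attention first. With SMC2 depleted, combining cells makes the chromosomes look almost half short of core histones, even though the recovered material has normal histone per DNA. I couldn't read a kinetochore decrease against that background. Dividing by H4 alone won't make it interpretable, and nobody knows why.

The evidence is limited, so I'll look at raw histone ratios from one sample made to the draft. If they drop together, I'll repeat the comparison this way.

I'll time the doxycycline to leave at least 80% mitotic cells, tolerating residual SMC2 to avoid nuclei. I'll purify heavy and light chromosomes apart, identically, and pool three preparations of each. Then I'll measure DNA with PicoGreen, combine equal amounts, and process them together. Once the histones match, I'll divide every heavy/light ratio by H4's. A remaining mismatch means rechecking the assay and considering a real change first.

Condensin should fall steeply while topoisomerase II holds. Because separate preparations don't share handling errors, I'll report a modest kinetochore decrease only if independent pools reproduce it.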